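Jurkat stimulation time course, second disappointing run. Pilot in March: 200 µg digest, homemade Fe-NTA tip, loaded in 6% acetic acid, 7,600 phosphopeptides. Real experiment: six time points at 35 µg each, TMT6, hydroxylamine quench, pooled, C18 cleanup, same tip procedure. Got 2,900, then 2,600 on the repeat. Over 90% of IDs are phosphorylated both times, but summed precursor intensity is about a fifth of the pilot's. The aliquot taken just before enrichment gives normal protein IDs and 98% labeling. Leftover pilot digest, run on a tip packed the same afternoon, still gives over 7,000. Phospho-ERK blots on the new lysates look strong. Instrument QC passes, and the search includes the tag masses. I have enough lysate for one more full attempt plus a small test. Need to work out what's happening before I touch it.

My best bet is that the labeled phosphopeptides are passing through the tip. With TMT attached, they can bind Fe-NTA poorly in 6% acetic acid, even though it suits unlabeled digest. The controls clear the tips, instrument and general peptide recovery, but both good enrichments were unlabeled, and high specificity doesn't mean good yield. Less likely, residual buffer, hydroxylamine or quenched TMT survived cleanup, or the new digests are low in phosphopeptides, which strong phospho-ERK doesn't exclude.

The fix to try is equilibrating and loading in 0.5% acetic acid without acetonitrile, then washing with 1% TFA in 80% acetonitrile followed by 0.5% acetic acid. Any saved flow-through can be dried, desalted and re-enriched this way first, at no cost in lysate. A large second harvest would confirm incomplete capture.

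Since 0.5% may not be optimal for my tips, I'll split labeled new digest, thoroughly washed on C18, between 6% and 0.5% loading, about 25 µg each. Unlabeled new digest and pilot digest, at the same amount in 6%, will be the references. I'll check each load's pH, expecting about 3 for the mild buffer, and compare phosphopeptide intensity and specificity.

If mild loading restores the signal, I'll use it for the full run and keep the flow-through. If both labeled arms recover, cleanup was the problem. If only the unlabeled digests work, I'll enrich each time point separately and label afterward, or go label-free. If the unlabeled new digest is also poor, the problem precedes labeling, so I'll check phosphatase inhibitors and EDTA carryover, and precipitate the protein before committing the rest.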